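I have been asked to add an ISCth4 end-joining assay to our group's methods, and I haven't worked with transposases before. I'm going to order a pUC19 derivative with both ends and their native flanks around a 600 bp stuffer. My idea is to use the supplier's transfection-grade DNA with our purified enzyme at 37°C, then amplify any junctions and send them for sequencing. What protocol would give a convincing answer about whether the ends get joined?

Your outline needs one extra step. Transfection-grade plasmid is largely supercoiled, a form on which ISCth4 transposase shows no detectable end joining in vitro. Linear donor does give junctions, so open the plasmid before the reaction. That benefit comes from a single construct and cut site, but it is reasonable to expect with yours.

1. Find a unique restriction site outside the ends, flanks and PCR product. ScaI will do if your insert lacks it. Digest fully and purify.
2. Incubate 500 ng for 18 hours at 37°C in 100 μl, with transposase at 500 nM and magnesium acetate at 5 mM.
3. In parallel, test linear single-end donor with working enzyme and, separately, linear two-end donor with inactive enzyme.
4. Use 5 μl of each stopped reaction in 35 PCR cycles, priming outward through both ends.
5. Ignore stray bands, and excise the one equal to the summed primer-to-end distances plus a short spacer.
6. Clone it and read around two dozen inserts, as true junctions may be a minority.

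Once the spacers match your flanks, adopt the cut donor as the group's standard substrate.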